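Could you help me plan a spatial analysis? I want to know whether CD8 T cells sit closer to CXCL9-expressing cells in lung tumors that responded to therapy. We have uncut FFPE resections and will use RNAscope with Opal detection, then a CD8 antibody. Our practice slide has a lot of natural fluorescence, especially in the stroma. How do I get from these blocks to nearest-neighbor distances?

Every CXCL9 cell you miss can inflate those distances, so secure detection first. Photobleach the background, but wait until probes and AMP1–3 are on. Doing it during pretreatment costs signal and risks false negatives, whereas finished amplification trees still yield countable spots.

Before adding any HRP, give slides 30 minutes on a white lightbox in freshly prepared 4.5% peroxide and 24 mM sodium hydroxide in PBS. Wash well, develop, and stain CD8. Experience with this is slim, so verify that PPIB counts hold against an unbleached section. Then call positive cells and compare distances by patient.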